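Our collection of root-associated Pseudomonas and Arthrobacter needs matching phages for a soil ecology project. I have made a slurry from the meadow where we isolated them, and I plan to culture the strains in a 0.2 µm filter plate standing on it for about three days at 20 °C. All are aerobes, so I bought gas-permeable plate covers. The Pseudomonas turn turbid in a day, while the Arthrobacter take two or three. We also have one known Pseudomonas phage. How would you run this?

Wells standing on a reservoir can still lose liquid, because contact through the membrane does not reliably replenish them. Under a loose cover, expect weaker broth enrichments and possibly nothing from soft agar. Use adhesive PCR film, even for your aerobes. Restricted air does not generally prevent enrichment, and phages enter without any evaporative flow.

It is unsettled whether the seal stops evaporation, drainage or both. Your permeable covers would allow both, so leave them aside unless you validate them.

1. Take the underdrain off the plate.
2. Prepare hosts in medium containing 1 mM CaCl2. Start Pseudomonas at about 10^5 CFU/mL and the slower Arthrobacter more heavily.
3. Give every strain broth wells and 0.5% agar wells, and note the fill levels.
4. Rub PCR film down around each rim without loading the membranes. Do not prick air holes. This is the step that most needs care.
5. Set the membranes on the slurry in a tray, close its lid, and Parafilm the joint.
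6. Incubate for about 68 hours at 20 °C and 100 rpm.
7. Inspect the levels, then stir 100 µL of phage buffer into each agar well.
8. Move the contents to a new filter plate with its underdrain attached. Centrifuge into a collection plate for 10 minutes at 2,000 × g, and test for plaques.

Rehearse first with your known phage at 10^6 PFU/mL in the reservoir. Divide well titre by reservoir titre. A value near one without hosts shows passage, and a value well above one with hosts shows amplification. Shrunken wells mean the seal needs fixing before you trust any negative.

The direct evidence on covers is narrow. If a strain grows poorly when sealed, test its conditions with a spiked reservoir where you have a suitable phage.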